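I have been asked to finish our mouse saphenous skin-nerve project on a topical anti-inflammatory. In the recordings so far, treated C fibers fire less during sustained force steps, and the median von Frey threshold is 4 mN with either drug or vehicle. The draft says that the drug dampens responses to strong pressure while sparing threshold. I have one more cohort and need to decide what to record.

Signing off on "sparing threshold" would mistake a coarse measurement for an unchanged fiber. Our filaments jump from 1.6 to 4 mN, so a threshold could double inside that gap and read the same.

I will put a feedback-controlled probe on each fiber's most sensitive spot, ramp continuously from 0 to 100 mN over 10 seconds, and read the force at the first spike, keeping tip and rate fixed. The claim stays only if the confidence interval for the drug-to-vehicle ratio excludes a meaningful shift. Evidence that ramps are more sensitive is indirect, so I will also use filaments on those fibers.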